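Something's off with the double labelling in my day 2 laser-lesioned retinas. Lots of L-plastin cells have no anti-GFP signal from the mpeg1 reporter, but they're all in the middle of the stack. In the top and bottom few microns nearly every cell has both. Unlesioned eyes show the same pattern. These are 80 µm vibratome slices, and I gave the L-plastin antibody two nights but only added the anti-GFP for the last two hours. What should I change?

Give the anti-GFP the same two nights as the L-plastin. Two hours is only enough for it to label the outer few microns of an 80 µm slice, which explains double labelling at both faces and L-plastin alone in the middle. A real GFP-negative population wouldn't follow the cut surfaces, and seeing the same pattern in unlesioned eyes points to the staining too.

Next time, add both primaries together to free-floating slices for about 48 hours at 4°C with gentle rocking, in block containing 0.5% Triton X-100. Keep your usual anti-GFP dilution, typically around 1:500. Wash at least four times for 30 minutes, then give both secondaries overnight at 4°C and wash as thoroughly again, since they have just as far to travel.

To check it has worked, view the stack side-on and compare the fraction of L-plastin cells that are GFP-positive in the top, middle and bottom thirds. It should be about the same throughout. Signal that fades steadily away from the objective would instead indicate an optical loss, which calls for better refractive index matching or laser compensation with depth.

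If the centre is still weak, extend the primaries to three or four nights and double the anti-GFP concentration, in case it is being used up near the surface. Make sure the anti-GFP's secondary also gets the full incubation. After that, I'd try a directly labelled GFP nanobody, which penetrates much faster, or cut at 40 to 50 µm.

You can probably rescue the current slices if they're in a non-hardening mountant. Float off the coverslips in PBS, wash well, and repeat the anti-GFP and its secondary with the longer times. Your existing L-plastin counts should be usable if that staining is even through the depth, but don't score double labelling from these stacks. Even after restaining, expect a few cells with L-plastin alone at any depth, because it also labels leukocytes such as neutrophils that don't express mpeg1.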